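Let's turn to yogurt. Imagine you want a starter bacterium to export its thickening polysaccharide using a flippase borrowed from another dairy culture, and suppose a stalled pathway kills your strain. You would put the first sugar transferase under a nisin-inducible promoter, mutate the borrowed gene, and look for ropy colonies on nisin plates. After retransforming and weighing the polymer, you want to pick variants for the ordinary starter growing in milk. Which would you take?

You can't choose yet, because you have only watched them work with nisin driving entry into the pathway. We know from serotype 2 pneumococcus that most Cps23BJ flippase variants selected with induced entry fail with native entry, even though they retransform perfectly well. We have no such figure for yogurt bacteria, so we retest as a matter of course.

And please don't just throw out the poor producers. The natural flippase Cps29J gives less than half the normal pneumococcal capsule, yet it supports growth, albeit impaired, with native entry.

Here is what you do. Leave the starter's first transferase alone, and add an inducible backup of its own flippase. Hold the backup on while you swap each variant into the normal flippase position. Now spot dilutions on milk agar, with inducer and without, next to strains carrying the native flippase and the unmutated borrowed one. Does a variant grow without inducer? Then delete the backup, since promoters leak. If that strain grows and makes its polysaccharide in milk, that is one you take.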